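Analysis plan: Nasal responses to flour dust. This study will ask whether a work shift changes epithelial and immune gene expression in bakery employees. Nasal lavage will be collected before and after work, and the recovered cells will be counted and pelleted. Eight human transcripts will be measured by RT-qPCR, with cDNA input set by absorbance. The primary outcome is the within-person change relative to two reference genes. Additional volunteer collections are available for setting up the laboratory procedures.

Extraction will include bacterial disruption. Nasal bacteria may withstand chemical lysis, letting their DNA bypass column removal and cause us to overestimate RNA input. We will not rely on serial DNase digestion, which sacrifices RNA quality.

Up to about one million cells will receive 350–600 µL of Buffer RLT Plus, allowing for bead retention, followed by 5 minutes of vortexing with combined 0.5 and 1.0 mm ceramic beads. Following centrifugation (12,000 × g, 1 minute), the supernatant will go onto the gDNA eliminator column, and RNeasy purification will proceed from the flow-through.

Because this sputum procedure is unproven in lavage, volunteer collections will first be divided between bead and bead-free extraction. Acceptance will require no band from bead-treated RNA in endpoint PCR with universal bacterial primers and no reverse transcription. The polymerase must also test negative without template.

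Residual bacterial RNA makes integrity numbers unreliable. We will instead report ΔCt = Ct(long) − Ct(short) for efficiency-matched amplicons of roughly 400 and 75 bp within one human housekeeping transcript, treating larger values as greater degradation. Shift effects will be estimated after these checks.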